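How much of a census ends up in the bin? Food microbiologists identify bacteria by sequencing a gene called gyrB, but in many species the reaction mostly copies a related gene, parE. Deleting those reads as mistakes makes these species look scarce beside their neighbours.

Ocean surveys have a physical version of the problem. A standard filter retains large microbes while letting many tiny ones run through, so the collected community is skewed towards the larger types. Both methods lose some members more readily than others.

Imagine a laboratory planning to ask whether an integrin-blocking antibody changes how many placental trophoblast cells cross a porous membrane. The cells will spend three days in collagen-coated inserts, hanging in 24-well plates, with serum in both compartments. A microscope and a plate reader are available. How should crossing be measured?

The obvious choice, staining the far face of the membrane, selects for staying power as well as passage. Any selection that acts unequally on two groups can invent or erase a difference. Cells that let go would be this experiment's deleted reads, and an antibody against adhesion receptors could make them more numerous. It would then seem to block crossing more than it really does.

Carcinoma cells can cross and drop into the lower well during long assays. For trophoblasts that is a suspicion, which counting the well would settle. In both groups, count the underside, the viable floating cells and about eight fields of the ethanol-fixed floor. Unlike sequencing reads, these numbers cannot simply be added. First multiply each surface's mean field count by its area divided by the field area, then compare the totals.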